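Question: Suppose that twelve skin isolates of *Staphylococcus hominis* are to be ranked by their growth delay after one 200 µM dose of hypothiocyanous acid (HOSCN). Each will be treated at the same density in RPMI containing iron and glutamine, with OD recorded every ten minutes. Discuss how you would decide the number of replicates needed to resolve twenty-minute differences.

Model answer: Any replicate calculation presupposes that the single test condition produces a measurable effect. An inhibitor's strength can shift with the culture medium, in directions that the formulation doesn't reveal, and repetition cannot separate responses that all sit at zero. If these isolates grow straight through the dose in RPMI, real differences will be reported as uniform tolerance.

There are grounds to suspect this. The related *S. aureus* COL shows almost no delay at 250 µM in supplemented RPMI, but pauses for 60–120 minutes at 135–250 µM in LB, the broth one would expect to quench HOSCN. This is unexplained and may not extend to *S. hominis*.

I would therefore pilot a few isolates in triplicate in both media, at 0, 135, 200 and 250 µM from one fresh batch, for four hours. Delay in LB alone would implicate the medium, while none in either would prompt a stock check. I would then calculate replication from the variance under a condition giving clear, recoverable delays.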